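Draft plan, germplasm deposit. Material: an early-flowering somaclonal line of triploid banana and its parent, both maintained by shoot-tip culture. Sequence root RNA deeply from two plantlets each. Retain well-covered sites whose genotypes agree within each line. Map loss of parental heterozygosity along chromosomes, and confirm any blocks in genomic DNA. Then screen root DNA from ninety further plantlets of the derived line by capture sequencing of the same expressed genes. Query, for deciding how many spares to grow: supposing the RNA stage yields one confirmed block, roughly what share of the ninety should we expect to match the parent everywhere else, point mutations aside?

It is tempting to read one confirmed block as one founding event, faithfully inherited by all ninety. DNA confirmation does rule out allele-specific silencing for that block. Using roots throughout limits discrepancies between meristem layers, and capturing the same genes means the second screen covers little new territory.

The agreement filter matters more. If one derived plantlet has lost an additional segment, its genotypes there disagree with its partner's, and those sites are discarded. A stable line and a line that keeps losing different segments could therefore both yield exactly one block. The ninety, scored individually, would reveal the variation that this step removed.

Is such variation plausible? Shoot-tip culture is comparatively conservative, and for an ordinary stock I'd guess that nine in ten or more would match. However, this line has already undergone a chromosomal change, triploidy cushions further losses, and multicellular meristems can carry mixed lineages that sort out during subculture. The block could be either a single accident or a sign of continuing instability. Even two entirely clean plantlets would say little, since you would draw that pair a quarter of the time if half the line were altered.

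So I'm confident that the RNA result cannot supply the share or justify assuming nearly all. My tentative expectation is a majority, but half or fewer remains possible if the line is unstable. Before fixing the number of spares, capture about twenty of the ninety, drawn across culture lineages, and score each against the parent without the agreement filter. Provisionally allow two plantlets for each one you need to deposit, then scale to the fraction that passes.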